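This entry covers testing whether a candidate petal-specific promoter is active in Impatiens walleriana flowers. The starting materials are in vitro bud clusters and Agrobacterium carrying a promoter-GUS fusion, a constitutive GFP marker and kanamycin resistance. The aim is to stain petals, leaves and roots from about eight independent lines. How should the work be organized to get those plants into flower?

1. Prepare at least 80 clusters, each about 5 mm wide, because roughly one in ten yields a confirmed independent plant.
2. Immerse them for 30 minutes in Agrobacterium at OD600 0.5 in half-strength MS with 30 g/L sucrose and 0.2 mM acetosyringone, pH 5.4, then pipette off the liquid.
3. Place them in 100 mm dishes on filter paper dampened with 40 µL of inoculation medium, without agar. Inspect regularly, since drying or overgrowth can kill them.
4. **Co-cultivate for six days at 24°C in darkness.** Having flowers to stain depends on this step. Stopping after a day or two gives no GFP expression in this tissue, while six or seven days gives it in around 30% of explants.
5. Transfer to shoot induction medium with 250 mg/L carbenicillin to suppress bacteria and 50 mg/L kanamycin to select.
6. Elongate and root fluorescent shoots under selection. Check them by Southern blot, since fluorescence doesn't prove integration.
7. Grow the confirmed lines to flowering and compare staining across their organs.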